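A short RNA can leave the nucleus even when Rev, an export protein of an equine virus, self-associates poorly. Yet a mutation used to block that association stops its export anyway, because the mutant Rev is also in the wrong part of the cell. Self-association falsely appears essential.

On HIV's envelope protein, a mutation that restores a missing sugar is used to detect antibodies against the exposed spot. Antibodies to an adjacent surface lose their grip too, and are wrongly assigned to that spot. Each experiment credits its intended change with the work of an unintended one.

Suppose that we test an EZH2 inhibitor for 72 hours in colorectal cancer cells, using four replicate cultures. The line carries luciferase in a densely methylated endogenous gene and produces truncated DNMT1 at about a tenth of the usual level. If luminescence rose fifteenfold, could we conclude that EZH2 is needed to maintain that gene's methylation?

The inference treats a modified protein as having a single defect, although shared parts make multiple defects common.

- **The alteration:** The DNMT1 truncation matches the Rev and envelope mutations.
- **The intended target:** Methylation maintenance matches self-association and binding at the exposed spot.
- **The bystander:** Repressor recruitment probably matches nuclear localization and adjacent binding, although this scaffolding defect remains a hypothesis.
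- **The error:** All the induction is attributed to lost methylation, giving EZH2 a role that was never measured.

The conclusion would not follow. These cells keep their methylation without keeping full repression, and EZH2, EED or class I HDAC inhibition alone can raise expression roughly tenfold or more with no demethylation. Parental cells and UHRF1 hypomorphs show only marginal to moderate responses.

Bisulfite-sequence treated and vehicle cultures, expecting no difference. Then compare the hypomorph with its parent by qPCR of several methylated genes and by promoter ChIP. Greater induction and H3K27me3 loss in the hypomorph, with methylation retained, would support derepression through chromatin.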